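Why might a good anti-infective barely beat its solvent? In infected mice, DMSO with polyethylene glycol can suppress bacteria and inflammation unaided, leaving less illness for the drug to relieve. Whenever the control treatment drives the outcome the same way, real effects shrink.

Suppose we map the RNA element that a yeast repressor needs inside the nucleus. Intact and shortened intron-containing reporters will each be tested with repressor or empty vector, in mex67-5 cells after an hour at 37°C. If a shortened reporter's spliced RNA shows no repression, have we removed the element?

We may not have. Like the solvent, the export block is active: it can deliver retained mRNA to the nuclear exosome. A reporter depleted this way would look unresponsive with its element intact. Since the block must stay, reduce the decay. Results elsewhere are mixed, so test this for each reporter.

1. Use mex67-5 rrp6Δ, with both single mutants and wild type as controls.
2. Check whether deleting RRP6 raises spliced RNA in blocked empty-vector cells, and whether the intact reporter is then repressed.
3. Pilot 15–120 minutes at 37°C. Harvest when old mRNA has largely cleared but empty-vector spliced signal remains ample.
4. Call a reporter unresponsive only if its own control is high enough to show a severalfold drop.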